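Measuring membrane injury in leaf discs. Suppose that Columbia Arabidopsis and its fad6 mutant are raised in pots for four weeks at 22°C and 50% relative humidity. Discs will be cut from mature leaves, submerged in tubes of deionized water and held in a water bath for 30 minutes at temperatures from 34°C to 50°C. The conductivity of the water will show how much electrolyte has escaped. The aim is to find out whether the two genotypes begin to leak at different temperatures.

Chamber humidity becomes a concern when potted plants must keep growing for weeks above about 32°C. Columbia then seems to require roughly 80% relative humidity or more, though this rests on growers' experience alone. In the present assay, the potted plants stay at 22°C, and the only tissue heated is under water. Drying air plays no part in the treatment, so the standard procedure applies.

Cut equal discs from leaves of similar age, and rinse them to remove electrolytes released by cutting. Put the same number of discs and volume of water into each tube, using several plants per genotype. Heat separate tubes at each temperature, and keep control tubes at 22°C. Let all tubes stand at room temperature for the same interval, then read their conductivity. Boil them, cool them and read again.

Percentage leakage is 100 times the first reading divided by the second, after subtracting a water blank from each. Plot it against bath temperature and compare the genotypes as usual, leaving the growth chamber at its normal humidity.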